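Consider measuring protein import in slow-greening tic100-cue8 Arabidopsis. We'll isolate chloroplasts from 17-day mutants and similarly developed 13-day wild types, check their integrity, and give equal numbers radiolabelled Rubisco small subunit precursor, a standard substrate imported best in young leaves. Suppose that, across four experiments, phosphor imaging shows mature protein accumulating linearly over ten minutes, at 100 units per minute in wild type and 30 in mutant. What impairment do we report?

Your slopes give a ratio of 0.30, so the first question is whether anything limits the assay. Over ten minutes, wild type accumulates about 1,000 units and the mutant 300. Exhausted precursor or ATP, or deteriorating chloroplasts, would bend those curves. Both stay linear, so the comparison of rates holds.

Age deserves a thought because this precursor imports best into young chloroplasts, and your mutants are four days older. However, they develop slowly and you matched developmental stage, which is the more relevant comparison. A residual mismatch would have to cause a 3.3-fold drop between similarly developed young seedlings to explain the result. That is implausible, although a modest contribution is possible.

Mutant chloroplasts could also be smaller. For envelope area alone to explain the difference, their diameter would need to be roughly 55% of wild type, which should be obvious during counting. A smaller size difference would affect the interpretation per unit of envelope, but not the rate per organelle.

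I would report that tic100-cue8 chloroplasts import Rubisco small subunit precursor at about 30% of the wild-type rate, a 70% reduction per chloroplast, in developmentally matched plants. Give both ages and the spread across your four experiments.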